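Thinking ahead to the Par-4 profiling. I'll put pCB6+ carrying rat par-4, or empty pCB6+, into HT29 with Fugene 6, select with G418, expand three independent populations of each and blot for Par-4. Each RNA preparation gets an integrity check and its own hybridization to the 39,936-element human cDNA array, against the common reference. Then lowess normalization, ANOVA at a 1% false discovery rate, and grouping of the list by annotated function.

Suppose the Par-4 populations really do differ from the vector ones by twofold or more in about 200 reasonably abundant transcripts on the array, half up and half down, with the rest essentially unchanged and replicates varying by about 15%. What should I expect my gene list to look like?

With 39,936 elements, could chance or hybridization artefacts fill the list? An uncorrected 1% cutoff would admit about 400 false hits, but a 1% false discovery rate allows only about two in 200. Both groups share the reference and probe biases, lowess removes intensity-dependent dye bias, and a stray blemish won't track Par-4 across independent arrays. Spurious entries should be few.

As for sensitivity, 15% variation is about 0.2 log2 units, giving a standard error of roughly 0.17 for three against three. A twofold change is six standard errors, against a cutoff of a little over four when variance is well estimated. I'll therefore run the ANOVA with variance pooled or moderated across genes, since separate estimates with only four degrees of freedom would miss most twofold changes.

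On that basis, I expect a list approaching 200 transcripts, roughly half up and half down, with a few borderline changes missed and around two false entries. Some genes will appear on several spots, and the functional groups will describe real differences between the populations.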